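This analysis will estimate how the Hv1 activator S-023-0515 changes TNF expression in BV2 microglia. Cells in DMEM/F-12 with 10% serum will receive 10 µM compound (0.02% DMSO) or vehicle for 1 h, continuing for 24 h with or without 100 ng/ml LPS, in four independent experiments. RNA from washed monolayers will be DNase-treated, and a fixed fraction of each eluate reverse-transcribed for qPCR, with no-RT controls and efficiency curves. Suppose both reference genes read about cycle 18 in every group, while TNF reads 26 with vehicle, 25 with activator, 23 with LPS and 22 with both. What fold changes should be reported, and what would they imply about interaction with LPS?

Your reference genes are constant, so the TNF cycle differences translate directly into relative expression. The ΔCt values are 8, 7, 5 and 4, giving ΔΔCt values of −1, −3 and −4 against vehicle. Each cycle represents a doubling provided your efficiency curves are close to 100%.

One thing I would consider is whether a day in 10 µM compound kills cells, so that the TNF rise reflects injury. Your design gives a useful check, because you reverse-transcribe a fixed fraction of RNA from washed monolayers. Losing half the cells would delay both reference genes by about one cycle, yet they stay at 18 in every group. Substantial killing is therefore unlikely. Minor loss or sublethal stress could escape that check, but nothing here points to either, and normalisation already corrects for cell number. The matched 0.02% DMSO is also too dilute to be a plausible explanation.

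You might also wonder whether LPS has pushed TNF to a ceiling that hides an interaction. That would tend to shrink the activator's effect in stimulated cells, whereas you see the same one-cycle shift with and without LPS, at cycle numbers comfortably within the usual quantitative range.

I would report TNF mRNA as 2-fold with activator, 8-fold with LPS and 16-fold with both, relative to vehicle, adjusting for measured efficiency if needed. The activator doubles expression in either setting, so the effects are multiplicative, with an estimated interaction of zero on the log scale. Test that interaction on the ΔCt values, with experiment as a block, and give its confidence interval. Although 16-fold exceeds the 9-fold expected from adding the linear increases, it shows no synergy beyond multiplication and does not establish whether the two act through separate pathways.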